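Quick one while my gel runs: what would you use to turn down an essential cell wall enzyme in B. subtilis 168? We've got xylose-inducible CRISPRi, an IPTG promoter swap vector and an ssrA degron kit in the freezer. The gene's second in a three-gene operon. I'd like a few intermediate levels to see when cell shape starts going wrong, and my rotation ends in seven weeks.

I'd use the ssrA degron, assuming yours is the B. subtilis system with a modified tag and inducible SspB. It acts on the protein, so you can attribute shape changes to your enzyme. CRISPRi would also repress gene three and can reduce gene one, while a promoter swap would put gene three under IPTG control too.

First check that the enzyme's C terminus is cytoplasmic and likely to tolerate a tag, because ClpXP has to reach it. That suits the soluble Mur enzymes but excludes most PBPs. Tag the native gene without leaving a marker or terminator in the operon, and preserve gene three's ribosome binding site, which may overlap your stop codon. Allow two to three weeks to build and sequence the strain, then confirm normal growth and shape without inducer.

Dilute exponential cells to an OD600 of about 0.02 and try zero plus six inducer concentrations, roughly 5 µM to 1 mM IPTG or 0.005 to 1% xylose, depending on what drives sspB. Follow growth and image hourly for four hours with a membrane dye, measuring width and length in about 200 cells per condition. Include an untagged strain expressing SspB. Blot if you have an antibody against the enzyme itself, since dose won't translate linearly into depletion. Express levels relative to the untagged strain, as tagging can shift abundance even without inducer. Look at distributions too, because an intermediate average can hide a mixture of normal and sick cells.

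If the C terminus is outside or the tag impairs function, use the promoter swap, with gene three supplied from an ectopic site. Keep IPTG present throughout construction, then wash and titrate down. Given your deadline, I'd also clone two or three CRISPRi guides this week as the quickest fallback, though they would report on depletion of the operon.

Keep magnesium constant between experiments. Around 20 mM can rescue many cell wall mutants, which helps when recovering a sick strain but could hide your phenotype during imaging.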